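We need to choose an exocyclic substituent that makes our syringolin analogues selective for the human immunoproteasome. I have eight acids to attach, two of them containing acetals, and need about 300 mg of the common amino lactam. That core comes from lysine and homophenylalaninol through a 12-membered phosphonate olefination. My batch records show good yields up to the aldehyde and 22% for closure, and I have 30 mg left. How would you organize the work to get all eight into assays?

Your selectivity panel depends on core supply, so fix the closure first. Repeating the present route would waste most of each batch.

Begin by putting 2,4-dimethoxybenzyl (Dmb) on the ε-amine of Nα-Cbz-lysine. Use the corresponding benzaldehyde (1.3 equivalents), acetic acid and NaBH₃CN in methanol overnight at 40 °C. Then phosphonoacetylate that same nitrogen and couple homophenylalaninol. Resist saving your existing lysine intermediate by bringing Dmb in on the amino alcohol. It would end up beside the aldehyde, where it can block ring formation completely, most likely through crowding.

Next, pilot the closure, because the known scope is small. Oxidize with Dess–Martin periodinane (1.2 equivalents), wash, and drip the aldehyde over two hours into Zn(OTf)₂, TMEDA and triethylamine (2.2, 1.2 and 4 equivalents) in THF, to about 5 mM. After stirring overnight, verify the monomer by mass spectrometry and scale up.

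Finally, cleave Dmb and Cbz with 9:1 TFA/thioanisole at 50 °C for four hours. Divide the purified amine and attach your eight acids only now, since the acetals would not survive deprotection.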